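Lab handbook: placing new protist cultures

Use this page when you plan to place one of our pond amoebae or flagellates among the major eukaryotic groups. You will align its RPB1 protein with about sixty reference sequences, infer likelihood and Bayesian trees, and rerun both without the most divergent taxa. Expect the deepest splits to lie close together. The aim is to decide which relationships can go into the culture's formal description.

Describe any unexpected clade as unresolved by RPB1 unless evidence beyond this gene corroborates it. In deep RPB1 trees, some of the slowest sequences can group with strong likelihood and Bayesian support and stay together after long-branch taxa are removed. The routine reruns therefore cannot establish kinship.

1. List the groups that lack independent backing. Established lineages, such as animals, can be accepted as usual.

2. Look for each listed group in other genes, choosing ones in which its members are not unusually slow. Spend most of your effort here, since another gene in which they are slow might repeat the pattern.

3. Search for shared derived indels and intron positions. Favour other genes, because markers within RPB1 cannot exclude lateral transfer. Finding none counts only weakly against the group.

4. Check whether membership tracks rate. Keep each lineage's shortest-branched sequence, then count every sequence's unique substitutions at otherwise invariant columns. Include only one suspect member at a time, because relatives hide each other's changes. Treat close counts as ties.

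5. If all members rank among the slowest, distrust the support values, though the group may still be real. If they do not, slowness is a less likely explanation, but steps 2 and 3 still apply. Neither outcome identifies a cause. Whether such groups reflect retained ancestral residues, or derived ones shared through kinship, transfer or convergence, is unsettled.

6. For an optional second ranking, add 100 random sequences of average amino acid composition, one at a time. Record where each attaches under parsimony with 20 random addition orders. Remove real sequences attracting 5% or more, and repeat on three successively smaller sets. Those attracting the fewest appear least diverged. This is workable but has not been shown to improve on step 4, and relatives still mask each other.

7. Accept a corroborated group however slow its members are. For any other unexpected group, write "unresolved by RPB1".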